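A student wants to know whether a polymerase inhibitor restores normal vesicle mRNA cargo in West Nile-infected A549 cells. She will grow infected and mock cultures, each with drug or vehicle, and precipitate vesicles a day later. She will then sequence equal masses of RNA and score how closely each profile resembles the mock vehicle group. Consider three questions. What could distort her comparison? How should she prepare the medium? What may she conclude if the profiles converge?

The drug should lower virus output, so the groups will differ in how much viral RNA reaches their pellets.

**What could distort her comparison?** Viral RNA counts towards the mass she loads and can be mistaken for cargo. Having less of it could make the drug group look more normal even if packaging were unchanged. Heating alone leaves traces, even when no plaques form.

**How should she prepare the medium?** She should clarify all four groups' media, add RNase A at 1 U/mL, and incubate at 56°C for 30 minutes before spinning and precipitating. In A549 medium, this leaves no viral RNA detectable by endpoint RT-PCR, though that result may not extend to every strain. She needs a plaque assay before lowering containment and a viral RNA assay on every pellet.

**What may she conclude?** Convergence would show that the drug normalises the RNA recovered after treatment. An undetermined share of the cargo may be lost from all groups alike. She should score only pellets negative for viral RNA and frame her claim around the recovered cargo.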